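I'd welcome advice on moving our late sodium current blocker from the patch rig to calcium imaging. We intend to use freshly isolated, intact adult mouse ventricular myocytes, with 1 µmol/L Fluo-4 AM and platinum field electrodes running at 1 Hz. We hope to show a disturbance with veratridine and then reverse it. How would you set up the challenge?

By leaving the patch rig, you remove the equipment that was absorbing the challenge's side effects. Any repeated input becomes more potent when its effects are allowed to pile up.

Your pipette held sodium steady and your amplifier dictated voltage. Without them, each beat probably adds to a sodium load that drives calcium up too. A patch-rig dose would leave nothing reversible, and your blocker would seem to fail.

I would therefore try 20 nmol/L first, though it may be a hundredfold or more below what you use now. It can elicit transients between stimuli within minutes, whereas stronger challenges overload these cells for good. As the figure is only lightly tested, let the count of unpaced peaks guide you. Add a little if it stays at zero, back off if cells progressively shorten, and settle where events persist and cells outlast the protocol.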